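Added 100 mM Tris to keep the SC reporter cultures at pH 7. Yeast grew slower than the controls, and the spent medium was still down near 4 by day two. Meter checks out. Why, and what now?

Tris is the wrong buffer for pH 7. Its pKa is about 8, so roughly 90% is already protonated and your 100 mM can absorb only about 10 mM of acid. Yeast on 2% glucose easily make more than that, largely through ammonium uptake. That much Tris can also slow growth.

For two-day cultures, cut the acid production and buffer lightly. Use YNB without ammonium sulfate and add 2.5 g/L each of ammonium sulfate and urea, whose effects on pH largely cancel. Urea alone can slow growth markedly. Buffer with 16.5 mM Na₂HPO₄ and 1.8 mM citric acid, as even double that can cause a long lag. Adjust to 7.0 and filter sterilize, since heat decomposes urea. Expect a fall of up to about half a unit. Change the controls too, because nitrogen source can affect reporters.

Alternatively, try 100 mM MOPS (pKa about 7.2), adjusted with KOH, for about four times the useful capacity of Tris, though it may also slow growth. Read below about OD 1, dilute to stay there, or replace the ammonium sulfate with 1 g/L monosodium glutamate to limit drift. For tight control at high density, you'll need periodic KOH additions or a pH-controlled fermenter.

Strains and batches vary, so try one pilot flask beside ordinary SC, checking pH and OD morning and evening. Compare cultures at matched OD. If the reporter is GFP, read washed cells in a common buffer, since acid can dim the signal.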